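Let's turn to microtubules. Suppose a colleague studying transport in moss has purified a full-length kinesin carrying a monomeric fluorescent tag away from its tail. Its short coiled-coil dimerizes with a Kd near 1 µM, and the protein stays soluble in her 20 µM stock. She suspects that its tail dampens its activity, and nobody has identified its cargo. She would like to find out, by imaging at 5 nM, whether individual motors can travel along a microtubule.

You might work out that only about 1% of chains are paired at 5 nM and advise her to add a zipper. Notice that you have assumed equilibrium. Her stock is around 85% paired, and the Kd says nothing definite about how long those pairs survive dilution. A textbook on-rate won't settle that, and partial inhibition may still leave plenty of motors to watch.

I would have her try the native kinesin first. She should mount a finished microtubule chamber, dilute from the concentrated tube, and flow the sample in without delay, starting over for each chamber. Then she should count runs per microtubule length per minute in unbleached fields as the sample ages. If a dilution left on the bench gives fewer runs, that supports the survival of dimers from the stock.

This handling lets full-length myosin X walk without cargo or forced pairing, probably because its dimers linger. The evidence is limited to that motor, and her dimers might separate before she can load them. An afternoon at the microscope will show whether she gets usable runs.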